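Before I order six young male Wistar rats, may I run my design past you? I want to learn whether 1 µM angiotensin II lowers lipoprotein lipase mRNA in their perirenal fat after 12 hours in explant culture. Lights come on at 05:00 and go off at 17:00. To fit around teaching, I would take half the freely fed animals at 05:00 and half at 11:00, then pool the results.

An explant's response depends on the state of the rat when the fat was taken. Tissue from fed males shows suppression when collected 6 or 12 hours after lights-on, but none detectably at lights-on, at mid-dark or following a 12-hour fast. Pooling your sessions would mix responsive with unresponsive fat, diluting the effect and adding scatter. Two days of preculture may or may not remove that difference. Keep food available, pair vehicle and hormone within each rat, and collect all six at 11:00, over two days if necessary.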